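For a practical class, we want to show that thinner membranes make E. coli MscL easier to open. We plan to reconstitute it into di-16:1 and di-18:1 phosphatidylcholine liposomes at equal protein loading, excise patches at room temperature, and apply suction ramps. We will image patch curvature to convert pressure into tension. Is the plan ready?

Best answer: You are predicting a protein's behavior from bulk bilayer thickness, which can mislead when the membrane is confined to a few nanometers. In nanodiscs, thin lipids can leave MscL closed while longer DSPC expands it, possibly because a scaffold holds too few lipids across a set area.

That concern requires a scaffold-bounded disc, and your liposomes have no scaffold. Even an excised patch is micrometers across, both lipids are fluid, and you supply and measure the tension yourself. Ordinary hydrophobic matching applies, so the thinner bilayer favors the flatter, open channel.

Run it as written. Both samples should be closed at rest, with the di-16:1 patches opening at lower tension.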